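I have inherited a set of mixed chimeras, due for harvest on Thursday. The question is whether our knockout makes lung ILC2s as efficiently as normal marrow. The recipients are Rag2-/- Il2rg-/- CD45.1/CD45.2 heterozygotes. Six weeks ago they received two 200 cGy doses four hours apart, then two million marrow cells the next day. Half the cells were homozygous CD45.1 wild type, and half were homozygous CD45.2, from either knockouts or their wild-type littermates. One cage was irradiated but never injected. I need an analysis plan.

Can I assign cells to donors by CD45 staining as usual? That goes wrong when host and mutant are both CD45.2, because these hosts can retain immature Lineage- CD127+ lung cells, some Gata3-high, which get counted as mutant output. Adding a CD45.1 competitor would not fix that. My hosts, however, express both alleles, while each donor expresses only one. Any host cells will fall in the double-positive quadrant, so the ordinary analysis is sound.

1. I will stain for CD45.1 and CD45.2, gate live singlets, and take each single-positive population as its respective graft.

2. I will process both chimera groups and the uninjected cage together. Reports of residual cells are limited and differ between labs, so that cage will show whether our colony has any, although they would lie outside my donor gates.

3. I will confirm engraftment in each recipient through donor B and T cells.

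4. Within each graft, I will gate Lineage- CD127+ Gata3-high RORγt- cells and then ST2+ CD25+ cells, since I still need to show maturity. This gate should be clearly populated in the wild-type chimeras. I will record absolute counts as well as frequencies.

5. For each mouse, I will divide the CD45.2 count in the mature gate by the CD45.1 count, and do the same for marker intensities.

6. I will compare the knockout ratios with those of the littermate group. I cannot assume a baseline of one, because CD45.1 marrow may lead slightly early on, while CD45.2 tends to do better long after irradiation.

If the knockout engrafts normally but its count ratio is clearly lower, I will report a competitive defect in producing mature ILC2s. Any CD45.2-only Gata3-high cells lacking ST2 and CD25 also belong to the knockout, so there is no need to sort and genotype them. Thursday's harvest can go ahead.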